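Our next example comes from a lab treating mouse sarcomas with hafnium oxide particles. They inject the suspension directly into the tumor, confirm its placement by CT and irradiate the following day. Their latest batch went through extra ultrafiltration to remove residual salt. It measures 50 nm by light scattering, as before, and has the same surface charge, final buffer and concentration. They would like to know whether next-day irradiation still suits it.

Notice where the needle goes: straight into the tumor. Extra filtration raises a timing concern when particles are given intravenously and sit near the kidney's 6–8 nm cutoff. There, a shift too small for light scattering to catch can prolong circulation, and you would need Taylor dispersion and fresh blood and tumor curves. These particles are deposited locally and are far above that cutoff, so their schedule does not depend on the kidneys emptying the blood. The lab should check placement by CT as always and irradiate the next day.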